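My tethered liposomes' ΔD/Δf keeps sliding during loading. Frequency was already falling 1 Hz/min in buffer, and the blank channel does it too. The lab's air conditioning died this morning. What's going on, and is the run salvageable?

This is most likely temperature drift from the failed air conditioning, since it began before loading and affects the blank too. At 1 Hz/min, you accumulate 30 Hz in half an hour, enough to distort ΔD/Δf badly. Some sliding may be real, because the ratio's magnitude normally falls as liposomes crowd together. The run is probably usable qualitatively, but repeat it for numbers you'd publish.

1. If it is still running, finish loading and record 20 to 30 minutes in buffer to measure the final drift.

2. Check the temperature log and pause the pump for five minutes. If the drift eases, suspect the incoming buffer, either its temperature or contamination. If it continues, suspect the instrument's temperature. Jumps or erratic overtones suggest bubbles.

3. Subtract the blank from both Δf and ΔD at each overtone, then recalculate the ratio. Trust this only if the corrected buffer stretches are flat, with leftover drift amounting to less than about 5% of the liposome signal.

4. Repeat once the room is stable, with freshly degassed buffer and samples held in a water bath at the measurement temperature. Wait for drift below about 1 to 2 Hz per hour before loading.

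If both channels still drift after the room recovers, clean the fluid path and make fresh buffer.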